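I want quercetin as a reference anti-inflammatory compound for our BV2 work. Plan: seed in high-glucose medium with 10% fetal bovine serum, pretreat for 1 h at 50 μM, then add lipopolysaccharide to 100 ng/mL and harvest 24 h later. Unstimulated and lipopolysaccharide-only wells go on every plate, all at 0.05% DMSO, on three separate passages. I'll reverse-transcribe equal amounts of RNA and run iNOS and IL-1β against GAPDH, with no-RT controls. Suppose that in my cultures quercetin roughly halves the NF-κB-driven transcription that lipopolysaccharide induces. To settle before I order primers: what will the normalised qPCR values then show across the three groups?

Let's start with what we divide by. Each value is target message relative to GAPDH, so halved transcription reads as a halved value if GAPDH holds steady and the messages decay at similar rates with and without quercetin. At 24 h we are well past the initial burst, and the messages present should largely reflect recent transcription.

Could GAPDH move? Lipopolysaccharide pushes microglia towards glycolysis, and quercetin can stabilise HIF-1α, which promotes GAPDH transcription. What matters for our drug effect is the difference between the two stimulated groups. To erase the halving, quercetin would have to halve GAPDH too, while a rise would exaggerate the inhibition. A shift of a few tenths of a cycle is a reasonable rough expectation, which would alter the percentage but preserve the pattern. Since we load equal RNA, the raw GAPDH Ct values will show us any large shift.

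We might also wonder about toxicity, because 50 μM is a substantial dose. But serum binds much of the quercetin, and it degrades in medium over hours. Modestly lower cell numbers are corrected by equal RNA input and normalisation. We would need extensive death, evident as detachment and poor RNA yield, to undermine the comparison, and that is unlikely here.

So we should see the straightforward pattern for both genes. Unstimulated cells will be low, lipopolysaccharide alone will be highest, roughly tens to hundreds of times baseline or more, and quercetin plus lipopolysaccharide will sit at about half that level, still well above baseline. That means a ΔCt about one cycle higher than with lipopolysaccharide alone, though the two genes need not fall identically. If we set the lipopolysaccharide group to 1, which avoids dividing by a barely detectable baseline, we expect near zero, 1 and roughly 0.5. We can order the primers as planned.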